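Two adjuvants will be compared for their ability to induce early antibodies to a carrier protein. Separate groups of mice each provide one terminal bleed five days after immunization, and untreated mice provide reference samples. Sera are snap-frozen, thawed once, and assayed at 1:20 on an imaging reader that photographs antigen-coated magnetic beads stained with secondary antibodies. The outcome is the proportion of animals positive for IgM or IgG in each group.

Snap-frozen serum still carries active complement, and day-five antibody is likely to be scarce. Complement probably shields bound antibody from the secondary, whichever instrument reads the beads. A resulting loss of roughly two- to tenfold could make the milder adjuvant appear inactive while strong responders remain positive. Higher dilutions can reveal plentiful IgG, but they would sacrifice the weak IgM that matters here.

Aliquots from both groups and about 25 untreated mice will therefore receive a single 30-minute incubation at 56°C before dilution to 1:20. An animal will count as a responder when its median fluorescence exceeds the heated reference mean by more than three standard deviations for that isotype. Thresholds from unheated sera will not be carried over, as they may be too low.

Because heating has not helped in every laboratory, the analyst will first examine split weak, strong and negative samples, with and without heat, across 1:20 to 1:160. Heating will be dropped if it damages IgM or fails to improve discrimination. Responder proportions will then be compared under one common protocol.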